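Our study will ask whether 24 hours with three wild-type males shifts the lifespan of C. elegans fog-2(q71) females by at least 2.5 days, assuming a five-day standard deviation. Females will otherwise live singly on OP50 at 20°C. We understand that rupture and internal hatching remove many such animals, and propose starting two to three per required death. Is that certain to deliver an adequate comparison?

It is the best starting estimate, but it carries no guarantee, because loss rates differ between labs. We expect vulval rupture to take over half of the unmated group and internal hatching about half of the mated group, leaving 40–45% of each to die of old age.

The target for 80% power at two-sided 5% significance is 16 × (5/2.5)² = 64 age-related deaths per group. At 40% retention this means 160 females, with failed matings replaced from a separate reserve. Before enrolment, about 30 unmated and 30 mated females will be followed side by side until death to obtain rough local rates.

Rupture will mean extrusion of the intestine through the vulva. All losses will be dated and tabulated by cause and group. Extra animals cannot remove selection bias, so the primary estimate will apply only to females escaping rupture and hatching, and a second analysis will treat both events as deaths.

We will budget for 160 per group and fix final enrolment at 64 divided by each group's pilot retention, plus a safety margin.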